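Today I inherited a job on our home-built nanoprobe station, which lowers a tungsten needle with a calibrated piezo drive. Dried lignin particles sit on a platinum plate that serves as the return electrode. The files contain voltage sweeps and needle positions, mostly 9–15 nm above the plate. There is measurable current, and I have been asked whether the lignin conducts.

My instinct is to exclude tunnelling and say yes. But this needle faces a conductive substrate just as an AFM tip does, so leakage might bridge roughly 20 nm. Reports disagree, and some setups leak far less, so I must test this station.

I'll measure vaterite and gold particles across these heights under identical dry conditions, then plot each slope near zero volts against needle–plate separation. Only lignin points beyond the separation where vaterite reaches noise and gold remains high will count. I'll label anything closer inconclusive.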